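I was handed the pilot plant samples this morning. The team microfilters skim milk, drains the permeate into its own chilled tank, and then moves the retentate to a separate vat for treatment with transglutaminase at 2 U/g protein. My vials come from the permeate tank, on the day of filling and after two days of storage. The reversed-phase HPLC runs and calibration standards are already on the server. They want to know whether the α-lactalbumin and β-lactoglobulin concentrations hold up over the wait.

The permeate left the line before the enzyme went in, and the dosing happened in another vessel. That decides how much work I need to do, because my vials have never met transglutaminase.

Had they sent me material from the vat, I would distrust a steady whey peak. Treated milk can give undiminished or larger peaks while its monomers are being used up, most likely because linked proteins come off the column in the same place. I would then want an enzyme-free control and a non-reducing gel before claiming that anything had survived. In this tank there are no such reaction products to hide a decline.

So I will read the chromatograms normally. I will check the standards and integration, turn areas into concentrations, allow for dilution, and divide the stored value by the fresh value for each protein. If the ratio is one within our repeatability, I will write that no loss was detected at that precision. If it is clearly lower, I will report the decrease.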